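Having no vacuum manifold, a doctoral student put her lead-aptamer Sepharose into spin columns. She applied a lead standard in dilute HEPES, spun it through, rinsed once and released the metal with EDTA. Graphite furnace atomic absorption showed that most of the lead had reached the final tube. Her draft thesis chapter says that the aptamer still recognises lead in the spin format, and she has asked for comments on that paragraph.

Her conclusion credits the aptamer with lead that unrelated DNA would also retain in dilute HEPES. She needs to suppress that background by conditioning and loading in 5 mM MgCl₂ at pH 6.0 and 4 °C, then washing with 5 mL of it per 30 mg of sorbent. She should include cadmium and cobalt, run poly-T columns alongside, and analyse every fraction. Cartridge benchmarks are roughly 80% lead recovery with aptamer and 10% with control, with competitors mostly removed. Spinning changes contact time, so she must confirm that gap herself.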